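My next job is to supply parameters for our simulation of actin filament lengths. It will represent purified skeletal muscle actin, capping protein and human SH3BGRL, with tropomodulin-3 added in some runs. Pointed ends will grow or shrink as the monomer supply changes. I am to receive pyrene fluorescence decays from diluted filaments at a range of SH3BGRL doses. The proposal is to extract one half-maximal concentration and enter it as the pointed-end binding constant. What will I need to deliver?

A decay curve tells me how well a protein slows subunit loss, which can differ greatly from how well it blocks addition. On purified skeletal muscle actin, SH3BGRL inhibits pointed-end growth at concentrations about two orders of magnitude lower than it needs against shrinkage. Tropomodulin-3 has no such split. With one decay-derived number, my simulated ends would grow freely at doses that really inhibit them.

So I need growth data. I'll make seeds from 0.8 µM filamentous actin and 8 nM capping protein, which closes the barbed ends. I'll incubate them with SH3BGRL for final doses of zero, 1/100, 1/10 and 1 times its decay midpoint, with 0.2 µM tropomodulin-3 as my positive control. Then I'll add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and take initial slopes.

If nothing inhibits, I'll check barbed-end capping. If only SH3BGRL fails, or the signal rises faster, I'll look for extra filaments by microscopy, since it starts new ones at micromolar doses. It doesn't detectably bind monomers, so I needn't attribute slower growth to tying them up.

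Once I see strong inhibition at low doses, I'll titrate both proteins from low nanomolar upward. For matching decays, I'll polymerize 10 µM actin, 20% labeled, with 0.1 µM capping protein, incubate with each protein, dilute to 0.5 µM actin and fit exponentials. Every rate gets divided by its control without test protein. Tropomodulin-3 lowers SH3BGRL's decay midpoint, so the mixed runs need measurements on the mixture.

Neither assay measures binding directly, and which midpoint lies nearer the affinity is unsettled. I therefore won't call either a binding constant. I'll deliver two labeled midpoints and have the model use the elongation value for growing ends and the depolymerization value for shrinking ones.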